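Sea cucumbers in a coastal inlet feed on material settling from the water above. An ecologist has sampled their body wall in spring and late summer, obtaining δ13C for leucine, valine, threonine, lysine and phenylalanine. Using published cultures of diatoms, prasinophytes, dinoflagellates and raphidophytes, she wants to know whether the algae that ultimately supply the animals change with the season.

Isoleucine is absent from her measurements, and the way these values arise shows why that matters.

Animals take essential amino acids from food with little change in δ13C. For sample s and amino acid i, we can therefore write δ(s,i) = b(s) + f(g,i) + error, where b is a shared carbon baseline and f is the biosynthetic offset of algal group g.

First, remove the baseline by calculating c(s,i) = δ(s,i) − the panel mean of sample s. Because that mean depends on which compounds enter it, animals and cultures need identical panels. Centred values sum to zero, so one column can be discarded and reconstructed. An unmeasured compound cannot be reconstructed.

Linear discriminant analysis can then separate groups only through differences in their remaining offsets. If a pair's distinction relies on one compound, removing it collapses that pair while others stay apart. Isoleucine plays this role for diatoms and prasinophytes, whereas all four groups withstand the loss of lysine. Merely keeping shared columns could thus conceal a seasonal switch.

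Second, measure the loss, since the evidence comes from a single library. Fit the cultures on six compounds and on her five, centring anew, and examine cross-validated errors for every pair.

Third, if the two collapse, measure isoleucine in the animals or merge the classes. If merging defeats the question, compare each centred amino acid between seasons without assigning sources.

Fourth, match the training labels to the goal. Should she want feeding habitat instead, she needs animals from known habitats, with phenylalanine and lysine δ15N alongside carbon, because nitrogen alone may be ambiguous.

Finally, the model assumes that g is one of the cultured groups, so even cyanobacterial carbon will receive one of their names. Check each animal's distance from the clusters, and treat its label as similarity rather than a share of the diet.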